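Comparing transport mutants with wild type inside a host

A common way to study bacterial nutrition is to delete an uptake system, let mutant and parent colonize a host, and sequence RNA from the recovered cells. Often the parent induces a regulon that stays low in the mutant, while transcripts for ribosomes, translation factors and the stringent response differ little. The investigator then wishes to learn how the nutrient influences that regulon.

RNA-seq measures the relative abundance of transcripts, which does not reveal whether cells are still making them. A quiescent mutant can therefore retain normal-looking housekeeping and starvation markers while missing everything its parent switches on.

Test responsiveness directly before seeking a regulatory link. Introduce a fluorescent reporter with an unrelated inducer into both strains and validate it in culture. Inside the host, pulse one group just after entry and another at the sequencing time. The first pulse establishes that inducer arrives and the reporter functions.

Use matched vehicle controls to define positive cells, and an independent label to count all cells. Calculate positives divided by total for each biological replicate, and measure viable counts to distinguish silence from death.

Loss of an early response in surviving mutants indicates quiescence. Retention supports investigating specific regulation or local conditions. Neither reading is possible unless time-matched wild type responds.

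This reasoning rests on one species in cultured macrophages and needs testing elsewhere. Quiescence is unlikely if the mutant demonstrably grows or induces other genes normally at that time.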